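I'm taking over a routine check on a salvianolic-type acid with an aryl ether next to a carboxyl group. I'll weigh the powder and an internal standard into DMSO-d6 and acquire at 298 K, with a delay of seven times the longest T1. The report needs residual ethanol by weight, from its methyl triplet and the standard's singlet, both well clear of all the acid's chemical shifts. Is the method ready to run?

Saturation would be most people's first concern with a small solvent molecule, but the long delay covers that.

I am trusting peak areas to represent all the nuclei behind them, which fails if a line becomes too diffuse to integrate. This family of acids can lose oxymethine and aromatic signals in DMSO-d6, probably by exchanging between conformations or hydrogen-bonded forms. If I were deciding ring substitution, I could undercount, and would need a D2O recount and perhaps warm spectra.

To spoil this result, though, an affected signal would have to enter the calculation. Mine uses only ethanol, the standard and the weighed masses. The acid may well hide some protons without changing any of those. I'll run the method as written, divide each integral by its proton number, and convert the molar ratio to ethanol by weight.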